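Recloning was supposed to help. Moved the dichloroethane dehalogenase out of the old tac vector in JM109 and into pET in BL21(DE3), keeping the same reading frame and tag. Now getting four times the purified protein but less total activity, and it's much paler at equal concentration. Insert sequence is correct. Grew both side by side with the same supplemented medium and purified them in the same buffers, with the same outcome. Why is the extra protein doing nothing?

The extra protein is most likely missing its cofactors. The colour suggests a reductive dehalogenase, which needs cobalamin and two iron-sulfur clusters, and these enzymes can be much more active from a tac-type promoter in a cloning strain than from T7 in BL21(DE3). Go back to tac in JM109, and try that construct or a trc version in DH5α alongside it. You changed the host as well as the promoter, so either could be responsible.

1. Cobalamin uptake is my first suspect. BL21(DE3) has a defective btuB, the outer membrane B12 transporter gene, whereas JM109 has a working copy, so identical medium does not mean identical supply. To keep pET, move it into JM109(DE3) or HMS174(DE3), or coexpress btuCEDFB.

2. Cluster assembly may also be limiting, since BL21(DE3) has a defective Suf pathway. Use an iscR deletion or Suf-restored strain alongside the btu plasmid, with about 0.1 mM iron and 0.5 mM cysteine.

3. T7 expression may be outrunning folding and cofactor insertion. Try 0.05 mM IPTG overnight at 16 °C under anoxic conditions.

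To distinguish these, measure cobalt and iron in both existing preps, expecting about one and eight per fully loaded monomer. A drop in cobalt alone points to uptake. If both have dropped, compare BL21(DE3) and JM109(DE3) with the same pET plasmid and gentle induction, judging by total activity per litre.

Anoxic reconstitution with iron, sulfide, DTT and hydroxocobalamin may rescue some of the pale protein. For new preps in DH5α, btuCEDFB on high-copy pRSFDuet can improve loading even without T7 polymerase, possibly through background transcription. Check it against the empty vector.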